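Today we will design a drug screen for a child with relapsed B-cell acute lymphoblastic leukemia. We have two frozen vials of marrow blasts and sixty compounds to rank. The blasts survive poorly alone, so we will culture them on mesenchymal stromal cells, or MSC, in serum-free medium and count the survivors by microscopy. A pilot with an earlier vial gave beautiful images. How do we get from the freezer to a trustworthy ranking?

You might simply repeat the pilot, but vials from one patient can behave differently. Blasts arriving in fresh medium sometimes make the stroma peel away and gather into clumps. The computer cannot separate those nuclei, and your ranking becomes unreliable.

So we routinely deliver the blasts in medium that stroma has already lived in. Grow extra MSC to about 70% confluence, rinse with PBS, and give them serum-free screening medium for three days. On the day before thawing, seed your assay wells with washed MSC in fresh screening medium.

When you thaw, collect the conditioned medium, spin out loose cells, and suspend the blasts in it straight away, undiluted. Now remember the proportion. You leave the well's medium in place and gently add half as much again, such as 2 µL onto 4 µL. Wait one day, dose, and image three days later.

Look for holes before dosing and at readout, because badly detached screens still need repeating. Drug responses appear unchanged, but the evidence is modest, so compare both media on samples you can spare.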